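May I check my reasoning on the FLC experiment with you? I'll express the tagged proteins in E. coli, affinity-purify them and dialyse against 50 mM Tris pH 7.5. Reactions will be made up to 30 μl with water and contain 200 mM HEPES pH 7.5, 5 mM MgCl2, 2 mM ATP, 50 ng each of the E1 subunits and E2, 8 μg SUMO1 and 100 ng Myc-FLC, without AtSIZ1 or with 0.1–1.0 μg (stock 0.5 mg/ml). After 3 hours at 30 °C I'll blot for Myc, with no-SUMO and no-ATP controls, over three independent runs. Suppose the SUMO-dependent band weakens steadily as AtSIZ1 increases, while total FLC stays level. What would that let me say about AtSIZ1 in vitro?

The obvious reading is that AtSIZ1 inhibits FLC sumoylation. Your controls identify the band as a SUMO conjugate, and steady total FLC argues against degradation or uneven loading.

What else rises with AtSIZ1? Its dialysis buffer does, since you make up the volume with water. At 0.5 mg/ml, though, you add just 0.2–2 μl, so the highest dose brings about 3.3 mM Tris into 30 μl. That enters 200 mM HEPES at the same pH, leaving the pH essentially unchanged and barely altering ionic strength. There is no added salt, glycerol or chelator in that buffer, and these enzymes work routinely in 50 mM Tris. I can't see it producing a graded loss of conjugate.

So your reading holds. If the three runs agree, you can say that purified AtSIZ1 reduces FLC sumoylation in a dose-dependent manner in this reconstituted system. That leaves the mechanism and the behaviour in plants open, but under these conditions AtSIZ1 inhibits the modification despite being a SUMO E3 ligase.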